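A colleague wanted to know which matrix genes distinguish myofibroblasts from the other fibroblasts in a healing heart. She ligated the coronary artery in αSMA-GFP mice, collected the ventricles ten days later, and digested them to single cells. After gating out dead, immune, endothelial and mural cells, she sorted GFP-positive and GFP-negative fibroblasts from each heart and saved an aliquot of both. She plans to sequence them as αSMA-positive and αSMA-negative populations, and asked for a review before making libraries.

Fractions like these arise because injury switches on the αSMA promoter, so an activated fibroblast makes both its own αSMA and GFP from the transgene. The sorter separates cells by GFP, which works as long as the two signals agree.

They can disagree while the marker is first switching on, probably because the reporter trails the protein. Four days after infarction, most green cells are genuine, but roughly four in five αSMA-positive cells are dark. A negative tube collected then is no αSMA-negative comparator, and one would have to sort fixed cells on the protein or harvest later.

Her hearts were collected on day 10. By then, GFP marks over nine in ten αSMA-positive cells (sensitivity, s), and nearly all green cells contain αSMA (purity, v). If p is the αSMA-positive share of fibroblasts, contamination of the negative tube is p(1 − s) / (1 − ps/v). With half the fibroblasts activated, that is around one cell in twenty. Her GFP sort is appropriate, and she should proceed as planned.

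1. She should confirm that her gates sit correctly against the usual injured nontransgenic, uninjured and fluorescence-minus-one controls.
2. She should run the routine identity check for αSMA protein and Acta2 RNA on the saved aliquots, especially the negative ones. Day 10 agreement rests on limited evidence from one line, and this confirms it in her own material. Fewer than 10% αSMA-positive cells in the negative tube is a reasonable working target.
3. She should extract RNA, check its quality, and prepare libraries from both fractions together.
4. She should compare the fractions, pairing them by heart, and interpret the differences as those between αSMA-positive and αSMA-negative fibroblasts.

Nothing here calls for a fixed-cell sort, a different harvest day or new labels for the groups.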